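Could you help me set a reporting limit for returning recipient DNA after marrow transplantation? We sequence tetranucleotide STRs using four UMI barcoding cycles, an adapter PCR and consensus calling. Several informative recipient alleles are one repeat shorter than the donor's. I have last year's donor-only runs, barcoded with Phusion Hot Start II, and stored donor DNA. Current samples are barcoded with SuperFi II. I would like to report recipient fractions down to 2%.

Remeasure your background first, because those recipient alleles coincide with donor stutter. Although both enzymes proofread and carry binding domains, provisionally expect SuperFi II to double it. Four barcoding cycles can influence stutter more than the adapter PCR, and consensus keeps the relative difference, so old thresholds could falsely signal recipient DNA.

Barcode donor DNA with both enzymes, keeping the adapter enzyme constant. Per locus, divide n−1 reads by all assigned reads, before and after consensus. The doubling is uncertain, so derive limits from your current lot's background and verify them with known mixtures. If 2% is obscured, consider returning to Phusion.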